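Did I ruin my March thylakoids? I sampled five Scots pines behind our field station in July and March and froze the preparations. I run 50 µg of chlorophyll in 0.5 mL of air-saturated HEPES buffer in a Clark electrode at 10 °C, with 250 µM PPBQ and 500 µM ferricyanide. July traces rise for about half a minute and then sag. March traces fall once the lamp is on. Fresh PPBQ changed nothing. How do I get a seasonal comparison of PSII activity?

Your preparations may be fine. Pine thylakoids consume oxygen in the light, apparently around photosystem I, even with PPBQ and ferricyanide present. Uptake is stronger after cold acclimation, so it merely bends your July curve but overwhelms March production. Subtracting the dark slope won't help, because this uptake is driven by light.

Keep your recipe, but take away the oxygen for both months:

1. Close the chamber and bubble nitrogen through a needle until the reading is zero.
2. Inject the thylakoids in the dark and continue bubbling until it is back at zero, usually 8–10 seconds. Don't skip this, because the injection carries oxygen in.
3. Stop the gas, seal with no bubbles and immediately give 60 seconds of light.

Fit the early straight section, before accumulating oxygen revives uptake. With your amounts, the drift-corrected slope in nmol/mL/min times 0.6 gives µmol O₂ per mg chlorophyll per hour. Give the 60-second yield as well, and call both net values.

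Compare purged and unpurged aliquots from the same tube. If March rises only after purging, uptake was hiding working PSII.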